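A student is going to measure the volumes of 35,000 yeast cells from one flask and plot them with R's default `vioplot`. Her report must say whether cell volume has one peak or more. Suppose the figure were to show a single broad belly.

**Would that settle the matter?**

No. This function also draws one belly for two equal Gaussian groups about 2.5 within-group standard deviations apart, even with so many cells.

**What should she do before answering?**

She should apply Hartigan's dip test, `diptest::dip.test(volume)`, to the unrounded volumes and make a fresh figure with `MDplot` or `geom_violin`.

**What goes in the report?**

If neither finds multiple peaks, she writes "no evidence of multimodality". If the p-value is low and the fresh figure has several peaks, she reports multimodality and names both tools.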